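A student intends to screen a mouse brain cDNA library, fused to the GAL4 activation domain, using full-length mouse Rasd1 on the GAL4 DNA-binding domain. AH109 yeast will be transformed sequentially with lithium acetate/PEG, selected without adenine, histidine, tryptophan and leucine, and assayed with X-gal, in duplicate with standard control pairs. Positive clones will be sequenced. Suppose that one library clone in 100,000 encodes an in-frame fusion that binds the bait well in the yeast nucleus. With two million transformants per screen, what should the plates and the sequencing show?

I'll begin with the numbers. Two million transformants at one in 100,000 gives about 20 true interactors per screen, with a sampling spread of roughly four or five either way. The frequency already refers to in-frame fusions, so I needn't discount it for reading frame.

My first concern is that full-length Rasd1 ends in a CAAX motif, which yeast can prenylate, potentially holding the bait at membranes. To defeat the screen, that would have to keep nearly all of it out of the nucleus. The GAL4 domain carries a nuclear localisation signal, only a modest nuclear pool is needed, and these partners are stated to bind well there. I would expect some loss of weak interactions at most.

Next I wonder about selection. Plating straight onto medium lacking all four nutrients is stringent and can lose weak binders, but good binders should switch on both ADE2 and HIS3. That stringency also suppresses the background from leaky HIS3 expression. A self-activating bait would swamp the plates, but I see no particular reason to expect that from a small G protein, and bait with empty prey vector would reveal it.

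Finally, I check the colour test. AH109 carries lacZ as well as MEL1, so X-gal is suitable in a filter-lift assay on permeabilised colonies. The secreted MEL1 enzyme would need X-α-gal instead.

I therefore expect the screen to work, giving on the order of 20 true positive colonies each time, perhaps somewhat fewer, which grow on the selective plates and turn blue with X-gal. The positive control pair should do the same, and the negative pair should not grow. Sequencing should show in-frame fusions to the binding partner or partners, with abundant clones recurring within and between screens. Some unrelated false positives will probably appear too, and retesting rescued plasmids against Rasd1 and an empty bait vector will sort those out.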